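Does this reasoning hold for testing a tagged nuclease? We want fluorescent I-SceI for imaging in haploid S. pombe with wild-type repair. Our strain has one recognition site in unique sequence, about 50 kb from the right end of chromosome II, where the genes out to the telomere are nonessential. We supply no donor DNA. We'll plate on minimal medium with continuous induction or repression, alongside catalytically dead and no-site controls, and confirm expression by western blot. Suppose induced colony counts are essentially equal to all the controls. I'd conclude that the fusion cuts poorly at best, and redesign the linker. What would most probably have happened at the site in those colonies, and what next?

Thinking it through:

Colony counts report cutting only if a cut usually prevents a colony from forming. At an ordinary internal site in a haploid, that is reasonable. Accurate rejoining restores the target, both sisters can be cut, and a persistent break eventually costs essential genes. I need to ask whether the same penalty applies here.

Everything distal to this site is dispensable, so the cell can lose the terminal fragment provided that it caps the remaining end. The site itself is unique, but it lies near subtelomeric sequence shared among chromosome ends. Recombination with another end, or addition of a new telomere, could therefore rescue the chromosome without any supplied donor. Either would remove the target and make continued induction harmless. Rescue need not even be efficient per break. If this is a thiamine-repressed promoter, induction takes many hours, so each plated cell may divide several times and get several chances to leave a survivor.

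Could small end-joining mutations explain the colonies instead? They would also destroy the site, but end joining is a minor route in growing fission yeast, which spends most of its cycle in G2, so I doubt that they would predominate. An inactive fusion remains possible, and a western blot cannot exclude it. Yet the dead and no-site controls would look the same whether cutting was absent or well tolerated.

So the reasoning does not hold. If the fusion is active, I expect that most colonies have lost the site and distal DNA and acquired a repaired chromosome end. I am confident that the counts are uninformative, and less sure of the repair route.

I would keep the linker and test induced colonies by PCR across the site and at a unique distal position, with a control well inside the arm, sequencing any surviving site. I would also measure cleavage directly by Southern blot over an induction time course. Only persistently intact sites would justify a redesign.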